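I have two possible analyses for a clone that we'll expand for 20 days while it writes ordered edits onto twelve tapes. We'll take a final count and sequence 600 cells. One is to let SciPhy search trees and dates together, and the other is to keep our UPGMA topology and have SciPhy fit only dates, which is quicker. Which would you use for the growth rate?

The quicker route gets its speed by declaring an uncertain ingredient known. Any fault in that ingredient then reappears in the fitted values. Biochemists meet this when they count protein radicals using fixed reference spectra: a binding partner can dim the radical, possibly by shielding it, and the fit reports too few.

Your reference is the UPGMA topology. Unable to move a wrongly placed cell, the model probably packs divisions near day zero instead, and you would report too short a doubling time.

Take the joint search, with the origin fixed at 20 days. Re-dating a fixed UPGMA tree can inflate growth more than twofold, although the size and direction may vary between cultures. If time runs out, simply stretch the UPGMA tree to 20 days and fit a birth-death-sampling model, remembering that its interval omits tree uncertainty. Estimate the sampling fraction, and compare with a run fixed at 600 over your count, since fixing it can also shift the net rate r. Trust a result only if exp(20r) is near that count.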